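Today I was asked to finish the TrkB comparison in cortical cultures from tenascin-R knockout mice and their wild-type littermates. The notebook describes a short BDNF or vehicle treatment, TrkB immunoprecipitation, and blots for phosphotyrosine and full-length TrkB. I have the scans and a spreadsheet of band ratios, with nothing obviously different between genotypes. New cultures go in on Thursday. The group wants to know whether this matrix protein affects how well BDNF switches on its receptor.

Only receptors at the surface can bind BDNF from the medium, yet an immunoprecipitate contains the internal stock too. A matrix knockout might alter that split with no change in total TrkB. My flat spreadsheet could thus mean either that nothing happened or that availability and activation moved in opposite directions.

On Thursday I will plate spare dishes of both genotypes to distinguish these possibilities. They will stay unstimulated, because I want the pool present before BDNF causes uptake. After labeling with non-permeating biotin, quenching and lysing, I will isolate surface proteins with streptavidin, including no-biotin and cytosolic controls.

Each preparation will yield three numbers relative to wild type: baseline-subtracted phospho/total (R), surface TrkB over a verified surface loading control (S), and input TrkB (T). I will calculate R × T/S before averaging, and my figure will show R, S and this per-surface-receptor estimate.

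The idea rests on little evidence beyond one cultured system, so TrkB may not move at all. If it does, I will try a rescue and avoid claiming direct regulation.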